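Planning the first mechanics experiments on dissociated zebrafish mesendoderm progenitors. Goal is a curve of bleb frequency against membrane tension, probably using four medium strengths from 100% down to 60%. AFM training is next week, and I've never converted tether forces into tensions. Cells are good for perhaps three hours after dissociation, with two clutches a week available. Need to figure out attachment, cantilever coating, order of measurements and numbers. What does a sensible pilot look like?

I'd pilot just 100% and 60% medium over four clutches, adding the intermediate strengths once their tether forces separate. Cells with spare surface folds can swell without a lasting tension rise, though yours may differ, so check a few before and after dilution, alongside an isotonic sham exchange. If force stays flat, try stronger dilutions while cells remain intact, and don't attribute bleb changes to tension without a measured change. Use the first clutch to settle attachment and pulling, and measure each medium's osmolality.

Let cells settle for 15 to 20 minutes on fibronectin-coated glass in serum-free medium. If they lift during pulls, try a light concanavalin A coat, remembering that strong adhesion alters blebbing. Use soft cantilevers, around 0.01 N/m, thermally calibrated and coated with about 2.5 mg/ml concanavalin A. Start with 100 pN contacts for under a second, retract 10 µm at 5 to 10 µm/s, then hold still. The step when a single tether breaks gives the static force.

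After five minutes in each medium, film blebs for five minutes before pulling on those same cells, since probing can provoke blebs. Aim for five or six cells per condition per clutch, with three tethers each. Use fresh dishes, alternate condition order and log time since dilution, because cells regulate their volume. Treat clutches as your replicates.

Apparent tension is T = F²/(8π²κ). Assuming a bending rigidity κ of 2.7 × 10⁻¹⁹ J, 30 pN gives about 42 µN/m. Report forces too, because apparent tension includes membrane attachment to the cortex, which itself suppresses blebbing.

Bring spare cells to training if you can, as attachment is the likeliest obstacle.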